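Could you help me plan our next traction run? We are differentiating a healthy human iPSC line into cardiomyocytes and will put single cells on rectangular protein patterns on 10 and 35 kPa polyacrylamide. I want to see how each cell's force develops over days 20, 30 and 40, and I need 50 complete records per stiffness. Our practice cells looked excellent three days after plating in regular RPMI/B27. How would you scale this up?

Most people would restore glucose after purification, and your practice run seems to support that. However, its early advantage in size and strength can reverse, with force and survival falling fastest at 35 kPa. I would leave glucose out for the entire run.

1. Around day 12, begin four days of selection in glucose-free RPMI 1640 plus glutamine, B27 containing insulin, and 4 mM sodium DL-lactate.
2. Stay in this medium until day 40, changing it every second day.
3. Replate near day 17, adding 5% KnockOut Serum Replacement and 5 µM Y-27632. Withdraw both after 24 hours.
4. Log about 150 positions at 10 kPa, expecting to lose around two thirds. Stiff gels will need more, with the number set by a pilot.
5. Record at 1 Hz, watching for cells that outrun the stimulus on stiff gels.
6. Present retention together with geometric mean fold changes from each cell's day 20 force.

Other labs have had mixed success, so make that pilot a full-length comparison of both media on both substrates.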